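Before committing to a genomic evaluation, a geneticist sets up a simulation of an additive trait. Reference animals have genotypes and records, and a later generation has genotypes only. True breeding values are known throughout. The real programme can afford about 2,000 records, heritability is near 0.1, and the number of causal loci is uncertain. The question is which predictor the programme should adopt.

Simulating only thousands of loci would make GBLUP look universally best, hiding the sparse case where a tuned random forest can beat it.

With N records and heritability h², GBLUP's squared accuracy is roughly Nh²/(Nh² + Me), where Me counts independent chromosome segments. QTL number does not appear.

Trees, however, must detect individual regions. A locus holding a fraction f of the genetic variance has a test statistic of about √(Nh²f). Here Nh² = 200. Among 50 QTL, a leading locus might have f = 0.1, giving about 4.5, which stands above the noise. Among 5,000, even f = 0.002 gives only 0.6. Thus forests weaken as loci multiply. Small Nh² also leaves GBLUP inaccurate, so scarce, noisy records give a forest room to lead when QTL are few.

This argument is approximate, so test it. Cross 50, 100 and 5,000 nested QTL with reference size and heritability. After tuning on a spare replicate, compare later-generation correlations with true values over 20 common replicates, using paired differences and standard errors. Let the variance explained by the real trait's top regions decide which scenario applies.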